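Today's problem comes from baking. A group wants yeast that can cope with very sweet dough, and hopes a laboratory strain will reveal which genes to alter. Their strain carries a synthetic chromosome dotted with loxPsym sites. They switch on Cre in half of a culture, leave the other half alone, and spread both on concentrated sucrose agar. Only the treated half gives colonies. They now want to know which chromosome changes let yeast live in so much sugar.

Calling all these colonies rearranged could overstate the number two- to fourfold. The empty plate tells you that growth depended on the treatment, but it cannot measure background inside the treated culture. Recombination kills or slows many cells, which favors escapers, such as cells with mutated Cre, or mothers when Cre is expressed only in daughters. Why unrearranged cells then tolerate stress is unknown. The evidence for the size of the error is narrow, so you must measure it yourselves.

First, make Cre leave a heritable record. In a ura3 leu2 host, place URA3 and LEU2 convergently, without start codons, between oppositely oriented wild-type loxP sites, behind one promoter and start codon. Inversion turns Ura+ cells into Leu+ cells, and these sites do not recombine with loxPsym.

Second, choose the induction length by following switching and viability. As a loose guide, expect a percent or so to switch uninduced, and only a minority even after a day.

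Third, and this matters most, select for the record and for tolerance together. Use leucine-free plates with just enough sugar to stop the parent. Expect few survivors, strongly enriched for rearrangements.

Fourth, genotype random isolates, because the switch proves only that Cre acted. Use primers flanking loxPsym sites so that you catch inversions. Sequence some PCR-negative isolates, examining split reads and coverage. The rearranged fraction is p + (1 − p)q, where p is the PCR-positive fraction and q is the rearranged fraction of sequenced negatives. Report counts and uncertainty. Our bakers can do this with their existing colonies, which remain candidates until tested.

Finally, establish cause. Backcross to wild type, and use PCR tags that distinguish synthetic from native DNA to find regions segregating with tolerance. Look for junctions shared by independent isolates, and rebuild the change in the parent. Check nearby expression too, since an inversion can suppress an intact gene by detaching its 3′ untranslated region.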